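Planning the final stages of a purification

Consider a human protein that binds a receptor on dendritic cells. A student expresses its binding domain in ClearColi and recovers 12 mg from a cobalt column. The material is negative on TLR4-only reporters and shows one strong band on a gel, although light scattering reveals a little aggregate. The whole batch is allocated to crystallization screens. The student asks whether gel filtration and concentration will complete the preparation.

A hurried answer would prescribe polymyxin B resin on seeing ClearColi and dendritic cells mentioned together, spending a day and risking protein for no benefit. That treatment matters when protein from a lipid IVA strain will be added to human innate immune cells. Such cells can respond to residual bacterial products, probably lipoproteins, despite a negative TLR4 test. Those preparations should be treated and then checked on monocytic reporters rich in CD14.

Here, all the material is going into crystallization drops, which contain no cells to respond to bacterial ligands. What matters is that the protein is pure, folded and homogeneous, and the student's plan is suitable.

Run the sample over a gel filtration column equilibrated in a buffer that keeps it stable. Pool the main peak, leaving out the early fractions that contain aggregate, and confirm purity on a gel. Concentrate to roughly 10 mg/ml if solubility permits, spin out any precipitate, and set up the screens. Adjust the concentration if nearly all drops stay clear or precipitate heavily.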